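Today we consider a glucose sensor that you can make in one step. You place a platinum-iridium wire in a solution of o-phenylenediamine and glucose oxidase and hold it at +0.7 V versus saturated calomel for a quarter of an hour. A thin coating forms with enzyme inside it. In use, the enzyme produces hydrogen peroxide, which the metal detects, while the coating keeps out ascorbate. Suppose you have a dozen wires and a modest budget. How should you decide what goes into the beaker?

Set the monomer at 300 mM, close to its solubility limit, before you adjust anything else. You might reason that less monomer means more enzyme per unit of polymer. But that ratio does not predict what the film captures. Go down to around 10 mM and your sensitivity may shrink to a few percent of what it was. Perhaps polymer precipitating from a rich solution carries enzyme with it, though that is unproven.

What makes this easy to miss is that the coating seals either way. Your ascorbate test looks splendid, while the same leak now competes with a tiny glucose signal.

If money is short, reduce the enzyme from 5 to 1 mg/mL, which should leave sensitivity about the same in concentrated monomer. After that, try plain distilled water as the solvent. You will wait minutes for sealing, but you may get better selectivity. The speed at which the deposition current dies away will not tell you how well the film blocks.

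Now, how do you judge a recipe? Take several electrodes and make four assessments. First, calibrate toward glucose saturation and fit the current density, J, to Jmax/(1 + KM/[glucose]). Jmax reflects active enzyme, a raised KM suggests restricted access, and their quotient, Jmax/KM, approximates sensitivity. Second, divide the glucose slope by the peroxide slope from the same wire. Around 2% is healthy, and this separates weak enzyme activity from weak detection. Third, compare coated and bare currents in 1 mM ascorbate, where 0.1–0.3% should get through. Check lower levels too, as rankings can flip. Fourth, divide ascorbate current by glucose current at your working concentrations, and choose the smallest.

Bear in mind that the literature is divided, and nobody has fixed a safe minimum concentration. So verify the trend in your own setup, diluting in stages and always keeping 300 mM controls.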